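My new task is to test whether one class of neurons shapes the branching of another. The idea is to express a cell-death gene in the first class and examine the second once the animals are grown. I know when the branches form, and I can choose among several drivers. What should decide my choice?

I should choose by what remains while the branches form. In pupal fly T4 neurons, hid leaves roughly a quarter to half the dendritic signal two days after onset, yet almost none in adults. My cells may differ, so I will measure them. During branching, I will divide their membrane GFP by a neuropil counterstain, compare with same-stage controls, and confirm loss with an independent label. I will take the driver leaving the least with the tissue intact. If much remains throughout, I will conclude nothing from normal branching.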